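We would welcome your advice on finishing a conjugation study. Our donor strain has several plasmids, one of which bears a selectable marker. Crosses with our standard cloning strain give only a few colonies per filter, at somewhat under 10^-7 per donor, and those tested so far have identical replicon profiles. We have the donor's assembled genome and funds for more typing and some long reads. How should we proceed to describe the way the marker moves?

Spend the money across recipients. Infrequent transfer can select rearranged plasmids, and your uniform profiles may reflect the cloning strain, however many colonies you sequence. Sharing a recA defect does not make recipients interchangeable. This effect has not appeared consistently between laboratories, so let the first cross test it.

1. Cross about four independent donor cultures with each of three counterselectable strains of different lineages.
2. Score the marker and all replicons in 20–30 colonies per strain, drawn from all matings. Never pool strains, and bring in another if they conflict.
3. Use long reads on each class, looking for joined replicons or a marker that has hopped to another plasmid.
4. Move each class by transformation into a single plasmid-free background. Measure transfer from there to both a common recipient and the one it came from. A steep rise points to a rare rearrangement followed by efficient conjugation, while failure points to a helper.
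5. Confirm dependence by comparing the original marker plasmid alone, with a working helper and with a transfer-defective helper. State detection limits for negatives.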